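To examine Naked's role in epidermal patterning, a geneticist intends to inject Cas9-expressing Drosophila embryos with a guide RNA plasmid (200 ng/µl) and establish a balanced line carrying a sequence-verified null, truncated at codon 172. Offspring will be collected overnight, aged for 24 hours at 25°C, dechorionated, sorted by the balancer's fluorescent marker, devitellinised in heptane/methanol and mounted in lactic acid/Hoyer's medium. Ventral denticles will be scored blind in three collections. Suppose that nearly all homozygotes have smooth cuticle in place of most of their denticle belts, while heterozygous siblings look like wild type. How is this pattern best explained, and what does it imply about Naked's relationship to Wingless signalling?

An epidermal cell in the embryo chooses its cuticle according to the signals it receives. Cells with strong Wingless signalling repress shavenbaby and make smooth cuticle, whereas those with little signalling express it and build denticles. Losing Wingless therefore gives a lawn of denticles, and excessive signalling gives naked cuticle. Smooth cuticle in place of belts indicates that cells which should have escaped the signal have responded to it.

One concern is whether the embryos are scored in a comparable state, since an immature embryo also lacks denticles. After overnight collection and another 24 hours at 25°C, however, even the youngest have had ample time to secrete cuticle. Many heterozygotes will have hatched and should be collected as larvae, but this affects their recovery without altering their pattern. Sorting occurs before methanol destroys the marker's fluorescence, and denticles survive clearing, so handling cannot plausibly erase belts from one genotype.

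A second possibility is that Cas9 made another lesion. An unlinked mutation would segregate independently of the balancer and could not affect nearly all homozygotes while sparing their siblings. A linked one could travel with the allele, but it would have to be recessive and hit one of the few genes whose zygotic loss produces smooth cuticle. That coincidence is far less likely than an effect of the verified early truncation, particularly as this is the phenotype for which naked cuticle is named. Testing the allele over an independent null or a deficiency would formally settle it.

The pattern is best explained by recessive loss of Naked, allowing excess Wingless activity to switch denticle-forming cells to the smooth fate. Naked thus normally antagonises Wingless signalling, consistent with its role as a feedback inhibitor, and one copy suffices for normal patterning. The cuticles alone do not identify the step in the pathway at which it acts.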